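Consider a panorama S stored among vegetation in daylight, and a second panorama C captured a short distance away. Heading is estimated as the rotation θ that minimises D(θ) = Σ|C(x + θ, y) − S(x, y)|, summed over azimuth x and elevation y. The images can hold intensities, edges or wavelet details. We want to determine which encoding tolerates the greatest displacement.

First set sky pixels to zero in both intensity images, keeping everything else. To see why, let sky have brightness b and vegetation v. Each sky-vegetation mismatch adds |b − v| to D. With large b, these terms can dominate, favouring alignment of nearby silhouettes, which displacement moves most. Zeroing changes the cost to v, a reduction whenever b exceeds 2v, so check that condition.

Edges and wavelet details measure local differences, so uniform sky already vanishes from them. Beating raw intensities may therefore reflect sky removal alone. Credit an encoding only if it also beats the zeroed version.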